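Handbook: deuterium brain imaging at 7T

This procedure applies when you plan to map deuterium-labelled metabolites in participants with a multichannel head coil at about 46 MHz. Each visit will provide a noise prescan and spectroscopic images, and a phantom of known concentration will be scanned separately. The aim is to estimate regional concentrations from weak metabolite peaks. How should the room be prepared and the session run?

Acquire with the magnet room lighting switched off at its main circuit breaker. Lighting can add noise to the deuterium receive channels, and cutting it at the breaker reduces that noise. The wall switch probably removes only part of it.

1. Have facilities staff identify the breaker and everything it supplies, and get permission to operate it. Oxygen monitoring, ventilation, the intercom and emergency lighting must remain available to keep the participant safe.
2. Explain that the room will be dark, so that nobody is startled. Shut the RF door to complete the shielding.
3. Turn the breaker off even if the lamps are out, since darkness does not guarantee electrical quiet. Make sure you can still monitor the participant.
4. Keep it off for all acquisitions, including noise prescans, which need to represent the imaging conditions. Restore power before bringing the participant out.
5. Scan the calibration phantom the same way. This is a precaution, as quantification assumes similar noise covariance in phantom and participant.

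The evidence comes from a single 7T room and head coil. Its reach to other installations and its effect on metabolite signal-to-noise ratio or concentrations remain unsettled.

Before relying on the wall switch, load a phantom, run the usual equipment, shut the RF door and fix gain and bandwidth. Record deuterium noise without transmitting, interleaving three repeats each of lights on, wall switch off and breaker off. Compare every channel's noise standard deviation and spectrum. This tells you whether the breaker helps, without identifying a cause.

Interference in all three states calls for inspection of other equipment and the shielding. If the two dark states match and are free of interference, use the wall switch. If the breaker wins by more than the scatter between repeats, or you have yet to test, scan with the breaker off.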